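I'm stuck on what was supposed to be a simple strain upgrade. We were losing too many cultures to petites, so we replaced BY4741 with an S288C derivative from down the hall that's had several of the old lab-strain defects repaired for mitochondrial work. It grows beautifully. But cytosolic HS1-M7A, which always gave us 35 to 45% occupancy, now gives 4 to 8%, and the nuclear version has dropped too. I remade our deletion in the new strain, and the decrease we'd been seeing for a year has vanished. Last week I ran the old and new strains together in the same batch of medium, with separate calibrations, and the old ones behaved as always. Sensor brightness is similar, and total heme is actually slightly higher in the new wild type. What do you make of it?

Most likely the new strain has repaired HAP1, and your sensor is now too empty to show a decrease. BY4741 has a Ty1 insertion in this heme-responsive regulator. Restoring it lowers labile heme, including in the nucleus, while raising total heme. Hap1 induces heme-binding proteins, and much of its effect seems to come from cytosolic catalase removing the peroxide that mobilizes heme. So 4 to 8% occupancy is normal with functional Hap1 and doesn't imply heme deficiency, but it could easily hide your phenotype.

I'd go in this order:

1. Get the genotype, and check HAP1 by PCR. The usual mitochondrial repairs are MIP1, SAL1, CAT5 and MKT1, often alongside HAP1.

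2. Put the tighter-binding HS1 into the new wild type and deletion, calibrating each. Although saturated in BY4741, it should have room to report a decrease with functional Hap1. Check that it's substantially loaded but not saturated, and include a partial depletion with roughly 50 to 100 µM succinylacetone to prove you can detect a decrease.

3. Put HAP1 on a centromeric plasmid into BY4741, and delete it in the new strain. If M7A occupancy falls in the first and rises in the second, you have the cause. Otherwise, suspect increased respiratory demand from the other repairs, and compare intermediate strains if your neighbors kept them.

If the decrease reappears with HS1, keep the new strain and switch sensors. If it stays absent with the sensor in range, the phenotype depends on background. In that case, check whether your old deletion cultures were disproportionately petite, by plating on glycerol, before attributing it to HAP1.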